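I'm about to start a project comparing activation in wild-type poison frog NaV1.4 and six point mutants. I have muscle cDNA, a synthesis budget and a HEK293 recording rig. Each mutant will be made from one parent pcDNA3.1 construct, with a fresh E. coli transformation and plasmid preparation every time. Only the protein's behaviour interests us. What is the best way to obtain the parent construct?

Your scheme sends the same long insert through bacteria again and again. Each passage gives any damaged copy another chance to spread, probably because cells grow better without certain stretches of foreign DNA. Ordinary codon optimization aims at protein output and may keep or create such stretches. An unstable parent would put all seven constructs at risk, and an unnoticed deletion could pass for a mutation that abolishes current.

Poison frog NaV1.4 can rearrange whether you clone it from cDNA or buy it optimized for human cells. It becomes stable when resynthesized for maximum nucleotide divergence, although the mechanism and the amount of change required aren't established. Since you care only about the protein, I would begin there.

First sequence PCR products directly from your cDNA, so that bacteria can't corrupt the reference. Replace each codon with its most different synonym, then tidy away new repeats, promoter-like motifs, GC extremes and runs of rare codons. Score candidate designs as matching bases divided by coding length, and take the lowest practical score that leaves the translation unchanged. Order that sequence with the supplier's optimization off. Check that the parent regrows intact before making mutants, and digest and fully sequence every preparation destined for transfection.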